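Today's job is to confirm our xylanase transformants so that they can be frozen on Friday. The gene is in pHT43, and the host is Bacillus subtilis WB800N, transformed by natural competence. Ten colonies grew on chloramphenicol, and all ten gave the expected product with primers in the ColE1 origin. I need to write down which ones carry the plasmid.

I cannot list any yet. WB800 and WB800N have a chromosomal pBR322 derivative containing ColE1, bla, partial tetA and cat (split by neo in WB800N), so my primers should amplify the bare host. Recombination there can also confer resistance without leaving free pHT43.

I will miniprep lysozyme-treated candidates and untransformed cells, then run the DNA uncut and digested beside our original construct. I will freeze only clones showing free plasmid and the full digest pattern, both missing from the host. Starting over in remnant-free KO7 would avoid the problem.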